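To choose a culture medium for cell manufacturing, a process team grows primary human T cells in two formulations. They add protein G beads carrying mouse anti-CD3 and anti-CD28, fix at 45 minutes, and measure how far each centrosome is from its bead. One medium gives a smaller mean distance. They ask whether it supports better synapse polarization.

Forty-five minutes is long enough for primary T cells to engulf these beads. The mean therefore potentially mixes two populations:

D = (1 − u)E + uI.

Here u is the internalized fraction, and E and I are the mean distances for external and internal beads. Rearranging gives D = E − u(E − I). Whenever internal beads lie nearer the centrosome, extra uptake shrinks D without any improvement at surface synapses. Only E addresses the question, and D alone cannot supply it.

The size of this bias has not been established, so check both media. Stain cortical actin, acquire z-stacks, and classify each bead as external, deeply wrapped or enclosed. Report those fractions. If uptake is rare, compare distances for external contacts alone.

If it is common, even E describes a selected remnant. Remove u altogether by settling anti-CD3-labeled cells on anti-mouse IgG-coated glass for 15 minutes at 37°C. Fix, stain and image at least 70 cells per medium, then compare the fractions whose centrosome is central and against the glass in both side views.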